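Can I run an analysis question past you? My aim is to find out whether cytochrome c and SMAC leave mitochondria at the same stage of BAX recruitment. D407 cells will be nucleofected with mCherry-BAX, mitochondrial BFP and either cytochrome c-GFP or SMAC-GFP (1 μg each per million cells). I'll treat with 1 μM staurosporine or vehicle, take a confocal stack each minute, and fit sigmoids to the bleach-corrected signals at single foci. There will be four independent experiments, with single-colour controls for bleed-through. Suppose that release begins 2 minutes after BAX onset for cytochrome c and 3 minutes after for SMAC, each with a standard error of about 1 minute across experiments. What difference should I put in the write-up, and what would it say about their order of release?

Let's put the subtraction up first. SMAC minus cytochrome c is 3 − 2 = 1 minute. The reporters are in separate cells, so treating the estimates as independent gives a standard error of √(1² + 1²), about 1.4 minutes. With four experiments per reporter, the 95% interval is roughly −2.5 to +4.5 minutes. If the reporters were run side by side, we should use the four paired differences, which could change that interval.

Now suppose our conclusion proved wrong although the vehicle and bleed-through controls looked fine. What would they have missed? One candidate is that the reporters alter BAX recruitment, so we have used a different clock in each group. But both proteins are held in the intermembrane space until it opens, and they act mainly downstream of BAX. Timing each cell from its own BAX onset also removes any change in the wait for apoptosis to start. A reporter would have to alter the short interval between onset and release, differently from the other, by minutes to conceal a substantial separation. Caspase feedback makes that conceivable, but it follows release and is unlikely to move its beginning much. We can compare the BAX slopes in the two groups using data we will already have.

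The other candidate is that GFP slows one protein's exit, or that one-minute sampling hides a brief lead. Either could matter for a difference of seconds. Neither is likely to conceal a long delay, since both reporters begin leaving within a few minutes of BAX onset.

We should write that SMAC-GFP release began an estimated 1 ± 1.4 minutes (standard error) after cytochrome c-GFP release, with no resolved difference. Both begin shortly after BAX onset, consistent with release at the same stage of recruitment. The data establish neither that cytochrome c leaves first nor that release is exactly simultaneous. Resolving a one-minute order would need faster imaging, ideally with both reporters in the same cell.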